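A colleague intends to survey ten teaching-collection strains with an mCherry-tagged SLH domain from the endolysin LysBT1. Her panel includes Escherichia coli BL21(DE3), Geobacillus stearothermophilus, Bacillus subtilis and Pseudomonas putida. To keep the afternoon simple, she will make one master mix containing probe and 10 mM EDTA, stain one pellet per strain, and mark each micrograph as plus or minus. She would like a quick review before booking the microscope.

The plan needs a second master mix with no EDTA. This domain labels untreated BL21(DE3) and G. stearothermophilus, but it labels neither in 10 mM EDTA, so she should expect at least two misleading minus signs. She cannot infer the rest of the panel from those two. Bacillus cereus, for instance, keeps its label in EDTA, and the native host appears to get brighter.

She should harvest all ten cultures in exponential phase, wash them, and make two pellets from each, however unlikely a binder it seems. Both pellets get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, and only one gets 10 mM EDTA. After an hour at 37°C and two washes, she should image intact cells without changing the exposure. Free mCherry supplies the negative control, and the native host supplies the positive one.

Her score sheet then needs four categories. Binding is EDTA-sensitive when only the untreated pellet labels, and treatment-dependent when only the treated pellet does. When both label, it is detectable in either condition. She should write "no detectable binding" only when both are dark and the host has labeled.

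Her write-up should leave the mechanism open. EDTA disrupts outer membranes and many S-layers, so it could be releasing the ligand. It could also be sequestering cations needed for attachment, and those might be nothing more than nonspecific bridges. Her images cannot choose between these accounts or locate the ligand.

If she wants to call an unexpected positive specific, she should first stain it with 0.16 µM of the R240A mutant, which fails to label the native host. A dark result supports use of that binding site. A bright one means she should describe the attachment as possibly nonspecific.

I recommend that she book a longer session and take all ten strains through both mixes.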